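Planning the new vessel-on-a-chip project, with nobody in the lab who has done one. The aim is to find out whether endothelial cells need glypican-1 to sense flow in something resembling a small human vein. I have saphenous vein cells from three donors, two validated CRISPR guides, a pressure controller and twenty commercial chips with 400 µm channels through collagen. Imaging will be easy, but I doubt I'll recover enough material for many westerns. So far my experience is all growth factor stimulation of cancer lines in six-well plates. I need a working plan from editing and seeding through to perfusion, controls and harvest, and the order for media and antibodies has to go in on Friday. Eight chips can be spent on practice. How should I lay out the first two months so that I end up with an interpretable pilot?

Build the pilot around one imaging question: does losing glypican-1 reduce nuclear KLF4 induction after 24 hours of flow? On Friday, order endothelial medium, one lot of serum, fibronectin, Cas9, electroporation reagents, a nontargeting guide, DAPI, phalloidin and antibodies against KLF4, VE-cadherin and glypican-1.

Skip the starvation used for growth factor stimulation and keep all chips in complete medium with 20% serum. Blood is rich in ligands such as BMP9, and their scarcity can make a co-receptor look essential. Whether glypican-1 behaves this way is uncertain, so compare low serum and brief flow later in slides.

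In weeks 1 to 3, bank early passages, electroporate Cas9 ribonucleoproteins and keep pools. Aim for over 80% frameshifts and check protein loss.

During weeks 2 to 5, use four practice chips for seeding and perfusion, and four to confirm KLF4 induction. Start near 5 million cells/mL, invert to coat both sides, and allow 48 hours of gentle feeding. Ramp to 3 dyn/cm², about 150 µL/min, against a control at 5 µL/min, since static channels starve. Recirculate, add a bubble trap and resistance tubing, and check flow by weighing effluent.

In weeks 6 and 7, run three donors, control versus knockout, at both flows, keeping each donor's four chips together. That uses all twelve, so test the second guide in ordinary flow slides, which are also your fallback if the collagen fails.

Fix in the chip with 4% PFA and skip westerns. Spend week 8 scoring KLF4 and alignment blind, treating donors as replicates and looking for a consistent direction rather than significance.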